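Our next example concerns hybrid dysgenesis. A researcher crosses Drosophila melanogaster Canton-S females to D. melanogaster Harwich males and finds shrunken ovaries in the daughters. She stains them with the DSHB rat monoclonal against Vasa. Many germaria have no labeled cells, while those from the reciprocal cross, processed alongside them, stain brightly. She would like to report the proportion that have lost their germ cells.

When would this antibody mislead her? The trouble arises in melanogaster–simulans hybrids, where germaria and chambers through stage 3 can show only simulans Vasa, a protein the monoclonal does not recognize. Those ovaries require an antibody validated in both species. But look at her parents. Canton-S and Harwich are both melanogaster strains, so either vasa allele makes a protein she can detect. Her reagent is appropriate. She should read the unstained germaria as empty in the ordinary way, divide their number by the total scored, and compare the two crosses.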